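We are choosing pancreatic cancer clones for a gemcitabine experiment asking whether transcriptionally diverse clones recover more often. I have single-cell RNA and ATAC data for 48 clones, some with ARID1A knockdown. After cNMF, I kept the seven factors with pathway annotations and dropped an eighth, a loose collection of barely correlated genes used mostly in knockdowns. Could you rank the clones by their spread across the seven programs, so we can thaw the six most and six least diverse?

Restore the eighth factor before ranking. It may collect cells that each express different genes, in which case your seven programs could make the most diverse clones look uniform.

Calculate 30 principal components from the expression matrix itself. For each clone with at least 20 cells, measure dispersion as median distance to its centroid. Get the Spearman correlation between dispersion and median usage of factor eight. Then measure median pairwise cell correlation across its top 20 genes, among the highest 5% of cells with nonzero usage.

Build a reference by permuting every gene separately across cells and refitting eight factors, 30 times. Recalculate both statistics for those factors, leaving dispersion unchanged. A variability axis should show less similar cells and follow dispersion more closely. Check this within knockdowns and at equal depth, then seek agreement from ATAC peak entropy.

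Choose clones by depth-matched dispersion within each genotype, using factor eight as corroboration if it passes. Do not reuse its genes as a signature in other lines, where they may differ. Whether variability aids recovery remains open.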